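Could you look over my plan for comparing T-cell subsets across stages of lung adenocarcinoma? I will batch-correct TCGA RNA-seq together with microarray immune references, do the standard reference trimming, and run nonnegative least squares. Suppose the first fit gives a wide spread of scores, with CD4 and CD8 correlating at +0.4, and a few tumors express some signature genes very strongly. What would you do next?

The positive sign of that correlation settles the next step, which is to keep your fit. Extra gene removal is meant for CD4 and CD8 estimates that correlate at -0.3 or below, as happens with this kind of pipeline in thyroid carcinoma and uterine carcinosarcoma. There, you would repeatedly drop each tumor's top signature gene from all samples and refit. At +0.4 you have no anticorrelation to remove. Strong expression alone does not justify losing genes that may help distinguish the subsets.

Record the correlation along with your preprocessing. That record should show that you kept only one of any cell types correlated at 0.9 or above and removed the union of each reference's top 1% most expressed signature genes.

Treat the scores as separate variables, without adding them or taking their quotient, because their scales differ. A positive correlation does not certify accuracy, so support any claim that hinges on telling the subsets apart with staining for each.

Go ahead and compare each score across stages, using the first fit and its existing gene list.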